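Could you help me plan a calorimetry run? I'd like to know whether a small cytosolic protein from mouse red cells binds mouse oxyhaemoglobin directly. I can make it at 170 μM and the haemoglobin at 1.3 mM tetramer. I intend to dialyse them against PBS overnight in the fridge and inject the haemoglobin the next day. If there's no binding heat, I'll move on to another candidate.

Add 1 mM β-mercaptoethanol to that PBS for both proteins, then titrate at 25 °C and subtract a haemoglobin-into-dialysate run. With human oxyhaemoglobin and one HpuA receptor variant, refrigerated overnight dialysis without reductant can erase real binding. We don't know which side fails, and the fix rests on hands-on experience with that pair, but don't assume mouse proteins escape.

If your protein can't tolerate reductant, gel-filter both and promptly inject it at 600–800 μM into 20–40 μM haemoglobin, subtracting a protein-into-buffer blank. Use one of these routes before judging your candidate.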